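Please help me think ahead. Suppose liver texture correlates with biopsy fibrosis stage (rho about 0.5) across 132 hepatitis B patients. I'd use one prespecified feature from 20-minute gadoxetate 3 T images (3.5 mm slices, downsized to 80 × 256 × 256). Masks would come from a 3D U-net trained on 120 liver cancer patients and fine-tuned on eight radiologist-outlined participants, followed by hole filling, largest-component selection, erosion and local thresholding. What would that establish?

We can start with what the U-net learned from. It saw livers from cancer patients, and it relies on organ shape, position and contrast with neighbouring tissue. Do our hepatitis B livers share those properties? Largely they do, since liver cancer commonly arises in fibrotic or cirrhotic livers, and the liver is usually well outlined 20 minutes after gadoxetate. Eight cases are adapting an existing model, and we only need a representative interior sample. Hole filling, component selection and erosion remove most of the likely errors. To manufacture a rho of 0.5, substantial non-liver tissue would have to survive those steps and track stage, which is unlikely and would show on overlays.

Local thresholding relies on vessels being darker than parenchyma. That contrast weakens as liver function declines, so residual vessels or relative noise could contribute to texture. This may matter in the poorly enhancing livers, but it would largely be a consequence of the disease. It affects our explanation of the association more than its existence.

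Texture analysis also assumes that the voxels preserve the relevant scale. Ours will be roughly 1.5 mm in plane and several millimetres thick, so we cannot resolve individual fine septa, although coarser nodularity and patchy uptake remain visible. A fixed matrix can also give different voxel sizes between patients. Unless field of view tracks stage strongly, we would expect these effects mainly to weaken a correlation.

We would therefore have established a moderate association between this automatically measured texture feature and biopsy stage in this cohort, with a rough 95% interval of 0.36 to 0.62. Because the feature was prespecified, we can take that estimate at face value. It supports a candidate imaging marker of fibrosis, while accuracy for staging individuals and transfer to other scanners would need their own validation.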